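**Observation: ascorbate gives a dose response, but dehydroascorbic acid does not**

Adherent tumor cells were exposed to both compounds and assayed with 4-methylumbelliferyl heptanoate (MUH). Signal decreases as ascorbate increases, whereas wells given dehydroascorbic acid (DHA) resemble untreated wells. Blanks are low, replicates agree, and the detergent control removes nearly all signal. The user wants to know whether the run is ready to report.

**Background.** MUH fluorescence reflects total esterase activity, so it tracks cell number only when activity per cell holds steady. In glioblastoma cultures, DHA can reduce cell protein by up to roughly half with little change in fluorescence. The detergent and ascorbate responses show that the assay detects those treatments, but they cannot validate the DHA result.

**Action.** Repeat the run, following MUH with sulforhodamine B (SRB) staining in the same wells.

1. Prepare separate 24-hour and 48-hour plates, with untreated wells in the linear range of each assay.
2. After a PBS wash, incubate with 100 µg/mL MUH in serum-free, phenol red-free medium for up to an hour at 37 °C. Read with excitation at 355 nm and emission at 460 nm.
3. Without delay, wash twice in cold PBS. Fix for 30 minutes at 4 °C in 10% trichloroacetic acid, rinse four times in water, and dry.
4. Apply 0.4% SRB in 1% acetic acid for 10–30 minutes, then rinse with 1% acetic acid.
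5. Dry, solubilize in 10 mM Tris base, and subtract absorbance at 620 nm from that at 520 nm.
6. Convert each readout to percent of control using 100 × (treated − blank) / (untreated − blank).
7. Count parallel wells, preferably from repeated images beginning before treatment.

**Decision.** Present both assays at all doses. Where SRB and counts decrease under a level MUH curve, rely on SRB and counts and report that DHA has an effect, weaker than that of ascorbate. A dead-cell stain is needed to tell killing from slowed growth. Until the repeat is done, write that MUH detected no change but may miss an effect of DHA.

**Scope.** The discrepancy has little documentation and may be absent in other cells. MUH alone is acceptable after it has matched counts for your cells, compound and doses.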